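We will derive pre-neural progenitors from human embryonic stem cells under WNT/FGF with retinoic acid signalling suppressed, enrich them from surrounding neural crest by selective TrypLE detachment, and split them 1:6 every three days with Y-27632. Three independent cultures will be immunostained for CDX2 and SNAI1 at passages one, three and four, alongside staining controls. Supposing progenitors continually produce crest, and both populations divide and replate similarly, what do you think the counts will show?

The telling detail is that conversion runs one way: progenitors make crest, but crest does not replenish progenitors. Selective detachment improves the starting purity without removing the source of new crest cells.

Could the repeated 1:6 splits keep crest down by dilution? That would require crest to divide more slowly or survive replating less well. With both populations behaving similarly, each split removes them in proportion, and the shift accumulated over three days carries into the next passage.

The counts should therefore show the highest fraction of CDX2-positive, SNAI1-negative progenitors at passage one, a lower fraction at passage three and the lowest at passage four, with SNAI1-positive crest rising correspondingly. For illustration, if a fifth of the progenitors converted per passage, 90% at passage one would become roughly 58% and then 46%. The actual rate must come from your counts, but all three cultures should trend the same way. Holding purity steady would take renewed selective detachment at each passage, removing crest as fast as it forms.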